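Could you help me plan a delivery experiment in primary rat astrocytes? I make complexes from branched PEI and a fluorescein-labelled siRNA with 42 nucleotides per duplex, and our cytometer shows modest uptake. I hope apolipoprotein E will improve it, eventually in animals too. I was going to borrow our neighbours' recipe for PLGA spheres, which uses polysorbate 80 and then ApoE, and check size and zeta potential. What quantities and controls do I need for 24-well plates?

The most useful change is to skip the polysorbate and put ApoE straight onto your complexes. Your neighbours have solid spheres, whereas yours are electrostatic assemblies whose uptake can drop to background after that treatment. Size and zeta potential could both pass, and ApoE binding could even improve. I would not simply dilute the surfactant either, because smaller amounts can make PEI complexes unstable.

Start by multiplying pmol siRNA, nucleotides per duplex, N/P ratio and mass per protonatable unit to get picograms of polymer. At N/P 7, one well needs 50 × 42 × 7 × 43, or about 0.63 µg PEI. Pipette that into 50 pmol siRNA in 10 mM HEPES, pH 7.2. After half an hour, add ApoE to 12.5 µg/mL and give it an hour at room temperature. Try concentrations on either side, as this one is not optimized.

Dose the astrocytes for 24 hours in serum-free medium, alongside free siRNA and uncoated complexes topped up to equal volume. Add trypan blue before cytometry to suppress surface fluorescence. For binding, spin down a spare batch twice, each time for 10 minutes at 12,500 g, and compare it with an ApoE standard by SDS-PAGE. Base your final choice on uptake and target knockdown.

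With PEI, be prepared for a small uptake gain, no visible Coomassie band and perhaps no useful silencing. If that is insufficient, try a polymer with hydrophobic subunits, which should retain ApoE better and benefit more.

The evidence is narrow and comes from glioma cells. You can check the surfactant effect in astrocytes with a polysorbate arm lacking ApoE, and probe receptor dependence with receptor-associated protein. Do not count on improved brain delivery in animals, since adsorbed ApoE may detach in blood. Covalent attachment is reasonable but untested.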